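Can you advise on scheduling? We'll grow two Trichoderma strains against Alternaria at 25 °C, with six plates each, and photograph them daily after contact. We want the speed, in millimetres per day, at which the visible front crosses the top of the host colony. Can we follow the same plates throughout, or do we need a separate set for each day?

Pictures leave out depth and density, which causes trouble when they are used to estimate an amount. Trichoderma can grow beneath a host or thicken over it, so equal coverage needn't mean equal colonization.

Your quantity, though, is surface spread itself, and a photograph records that directly. The front's position is the measurement you want, however much mycelium lies behind or below it.

So follow the same twelve plates. Photograph them at the same hour with a scale in view, and measure along a fixed line until the front reaches the far edge. Fit distance against time for each plate, and compare the six slopes per strain.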